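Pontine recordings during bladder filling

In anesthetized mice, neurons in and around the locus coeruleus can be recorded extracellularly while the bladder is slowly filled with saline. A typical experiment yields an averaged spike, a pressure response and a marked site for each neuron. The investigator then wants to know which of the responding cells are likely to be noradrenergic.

Judge each spike by its proportions, because total widths overlap between cell types and notches may be absent. With identically filtered spikes oriented peak upward, measure from onset to the baseline crossing after the peak (D2) and to the following trough (D3). Uniform slowing leaves D3/D2 unchanged, whereas a delayed trough raises it. Values above about 1.7 suggest candidates, provided their sites lie among tyrosine hydroxylase-positive neurons. This threshold rests on limited rat data, so move it to the gap in your own histogram, and leave a continuous distribution undivided.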